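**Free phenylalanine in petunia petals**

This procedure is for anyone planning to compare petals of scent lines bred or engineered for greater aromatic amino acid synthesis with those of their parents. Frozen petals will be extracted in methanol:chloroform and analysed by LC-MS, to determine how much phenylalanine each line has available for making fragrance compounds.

1. Split cold extracts from parents and high producers. Unbuffered preparation turns about half of arogenate into phenylalanine in Arabidopsis leaves, but the bias in petals is unmeasured.
2. Partition one portion with 1% 2-amino-2-methyl-1-propanol, pH 10, freeze-dry the upper phase and redissolve in 80% methanol with 1 mM NaOH. This protects arogenate.
3. Give the other water and no NaOH, for comparison.
4. Resolve both compounds and identify phenylalanine by retention time, because arogenate produces the same ions.
5. If phenylalanine agrees, either preparation serves. If water increases it while tyrosine and tryptophan agree, adopt the alkaline one.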